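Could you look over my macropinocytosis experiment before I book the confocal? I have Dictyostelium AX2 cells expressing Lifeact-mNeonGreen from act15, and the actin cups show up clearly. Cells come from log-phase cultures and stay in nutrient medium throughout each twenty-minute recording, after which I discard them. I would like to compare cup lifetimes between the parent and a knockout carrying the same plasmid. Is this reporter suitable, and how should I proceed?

Fix your definition of cup lifetime first, and apply it identically to both strains. For example, count from the first frame with a recognizable actin rim to the frame in which it closes.

Your reporter is suitable. The concern with a free C-terminus on mNeonGreen arises during multicellular development, when much of the signal can vanish by the slug stage. Even there, experience varies between labs, and anyone imaging slugs should check against an Achilles control. Your cells are feeding from start to finish, and Lifeact works in either orientation in growing cells. Keep the plasmid you have.

Plate both strains at equal density and let them settle. Record every few seconds at the lowest laser power that shows the rims, with temperature and settings held constant. Choose cells of similar, moderate brightness, since heavy Lifeact expression can disturb actin. In a pilot movie, add red fluorescent dextran to confirm that the cups you score take up fluid.

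Then score the movies blind, repeat on separate days, and compare strains using independent cultures as replicates.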